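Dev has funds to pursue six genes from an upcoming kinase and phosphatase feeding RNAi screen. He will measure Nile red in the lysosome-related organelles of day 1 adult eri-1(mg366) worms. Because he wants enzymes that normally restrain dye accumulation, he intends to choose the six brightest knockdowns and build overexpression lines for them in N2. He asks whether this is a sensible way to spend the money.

Retest the hits in N2 before choosing the six. Many eri-1 effects are milder in wild type, but some switch direction, so a bright knockdown could send Dev after an enzyme that actually promotes accumulation. He should include the dim hits too, since some could be bright in N2.

He needs four biological replicates and a plot of N2 against eri-1 log fold changes, each relative to its own vector control. Clones that consistently switch sign then go into one joint experiment, with both strains at the same stage on the same bacterial cultures. That experiment should include empty vector, pgp-2 RNAi to show that a decrease is detectable, and a check for arrest or gut injury. A switch that fails to repeat is most likely a run effect.

Nobody yet knows what produces these switches, so neither strain automatically wins. Dev should keep any that persist in healthy worms and record both directions. He should fund lines for genes whose knockdown brightens both strains, and admit a switching gene only once a mutant or rescue confirms that its loss raises the signal.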